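How can a stronger stimulus make an experiment less revealing? In prostate cancer cells given an androgen blocker, depleting the receptor delays the gathering of RNA and protein into stress granules. Intense stress abolishes the difference, probably because assembly then proceeds without the receptor's help.

In infected cells, a kinase can reduce the delivery of defence proteins to parasite vacuoles. Inducing those proteins strongly with interferon obscures the reduction, possibly by supplying more than the kinase can handle. Both assays are driven beyond the range where partial defects show.

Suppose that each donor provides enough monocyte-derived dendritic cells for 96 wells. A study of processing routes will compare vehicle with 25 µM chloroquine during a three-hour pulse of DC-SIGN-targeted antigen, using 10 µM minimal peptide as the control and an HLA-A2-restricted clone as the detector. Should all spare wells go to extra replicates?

Concentrated peptide is the counterpart of intense stress and strong induction. It probably saturates the clone, so replicates would precisely confirm a control that overlooks lost HLA-A2, potentially exaggerating endosomal processing.

This exposure can reduce surface HLA-A2 with peptide responses intact, although the evidence is modest. Weakening the stimulus should help, as in the other cases, but here it cannot replace direct measurement. Allocate spare wells first to matched HLA-A2 staining, then to peptide titrated to the antigen's response. Next add epoxomicin, MG132 and a cathepsin S inhibitor, interpreting only those that preserve HLA-A2 and viability. Duplicate the layout with 100 ng/ml LPS accompanying the antigen, and assign routes separately, as proteasome dependence may appear only there.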